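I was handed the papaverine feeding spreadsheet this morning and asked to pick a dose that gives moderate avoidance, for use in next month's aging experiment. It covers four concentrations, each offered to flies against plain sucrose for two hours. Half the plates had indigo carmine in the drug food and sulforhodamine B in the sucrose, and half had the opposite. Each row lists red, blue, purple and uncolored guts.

My first thought was to pool the plates and fit a curve, but papaverine makes indigo carmine harder to see over time. Where the drug was blue, a fly that ate only drug may be listed as uncolored, and one that ate both foods as red. Avoidance would look too strong and participation too low. Pooling only halves that error, so I could choose a dose that barely deters anything.

I will therefore build the curve solely from plates with papaverine in sulforhodamine B. For each, I will require at least 50% colored flies and calculate (red − blue)/(red + blue + purple), with negative values meaning avoidance. I also need plates of red against blue sucrose, since dye preference no longer cancels.

Can I rescue the other rows? Relabeling uncolored flies would miss mixed feeders scored as red. The fading has only been described qualitatively, with no known dose dependence, so I have no correction to apply.

If too few plates remain, I will repeat the series with papaverine always red and plain sucrose always blue. The aging experiment gets that assignment too.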